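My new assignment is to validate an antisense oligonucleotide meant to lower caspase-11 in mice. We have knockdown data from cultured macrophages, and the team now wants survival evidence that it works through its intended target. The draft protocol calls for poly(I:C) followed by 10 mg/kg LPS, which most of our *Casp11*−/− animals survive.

Deaths at that dose can come from TLR4 and caspase-11 acting together, priming notwithstanding. If my oligonucleotide merely dampened TLR4 signaling, it could look successful. I need the lowest challenge that primed *Tlr4*−/− mice consistently fail to withstand, using humane endpoints. I'll pilot around 25 mg/kg in PBS, since that number comes from just one colony. Caspase-11 knockouts must still do better than wild types, but I won't back off if only a quarter live. Then I'll compare active and control oligonucleotides in mice lacking TLR4.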